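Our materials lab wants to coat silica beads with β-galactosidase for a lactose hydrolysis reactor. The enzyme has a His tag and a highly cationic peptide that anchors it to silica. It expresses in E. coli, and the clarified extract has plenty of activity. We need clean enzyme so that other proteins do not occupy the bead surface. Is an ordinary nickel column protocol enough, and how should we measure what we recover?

**Accepted answer:** It may not be enough, because of your anchoring peptide. Soluble proteins with cationic extensions often end up in the flow-through and wash, while contaminants make up much of what elutes. A masked tag is one possible explanation, though it is unproven. Clearing DNA and hurrying to the column may not address this loss.

The most useful change is a long soak of the whole lysate in dilute sarkosyl. This mild anionic detergent is better known for inclusion bodies, but it also helps soluble fusions bind, and β-galactosidase can come through active.

1. Prepare lysate in 40 mM Tris pH 8.0 with 500 mM NaCl and protease inhibitors lacking EDTA. Do not spin it yet.
2. Divide it, and purify one portion your usual way as a reference.
3. For each 45 mL of the other portion, add 5 mL of 2% sarkosyl made in the same buffer, giving 0.2%. Do not assume another detergent will substitute.
4. Stir gently for 15–18 hours at room temperature.
5. Pellet the debris at 15,000 × g for 45 minutes at 4°C, and filter successively at 0.45 and 0.22 µm.
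6. Apply it to the column and rinse with Tris and salt buffer. Elute using a linear gradient into that buffer supplemented with 500 mM imidazole and 0.2% sarkosyl.
7. Dialyze before coating, for example against 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.

Recovery is total eluted protein multiplied by the fraction that is your enzyme. Run a Western blot of both sets of flow-throughs and washes to see whether less escapes.

Only a handful of proteins support this approach, so measure activity per mole after dialysis and look for aggregates by dynamic light scattering. Confirm silica binding too, since an enzyme with a clipped anchor can remain active. If clipping occurs, test a briefer or cooler soak, although neither is validated.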